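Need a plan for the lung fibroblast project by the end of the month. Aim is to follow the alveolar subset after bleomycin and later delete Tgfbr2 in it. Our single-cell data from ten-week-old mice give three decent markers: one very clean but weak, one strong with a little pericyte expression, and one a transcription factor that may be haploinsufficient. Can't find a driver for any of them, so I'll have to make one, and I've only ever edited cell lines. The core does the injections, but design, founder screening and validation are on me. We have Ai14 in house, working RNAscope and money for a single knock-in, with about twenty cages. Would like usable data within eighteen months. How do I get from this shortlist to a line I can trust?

I'd first try importing Scube2-CreERT2, which the Sheppard lab used to trace alveolar fibroblasts after bleomycin and delete Tgfbr2 (Tsukui and colleagues, Nature, 2024). That means checking Scube2 in our data and reading the paper for overlap this week.

If it misses our subset, I'd put P2A-CreERT2 just before the clean, weak marker's stop codon. It must be inducible because injury changes expression, and because our adult data can't exclude a brief early embryonic pulse that could make constitutive Cre label the whole mouse. Extra tamoxifen can help weak labeling, whereas labeled pericytes would confound tracing. The transcription factor isn't worth risking our only knock-in. RNAscope with Npnt and a pericyte marker comes first, with the strong marker as fallback if the weak one is barely detectable.

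Months one to six cover design with the core, injection and founder screening by junction PCR and full insert sequencing. By month ten, I'd have F1s from two or three founders crossed to Ai14, with sequence and copy number confirmed because founders are mosaic.

Validation starts with five daily tamoxifen doses at 75 to 100 mg/kg, aiming for over 90% specificity and 70% coverage. Oil-only controls, with and without bleomycin, measure leak. A three-week washout before injury puts tracing data around month fifteen.

I'd import floxed Tgfbr2 early, reserve about eight cages for those crosses, and measure deletion in sorted cells, since Ai14 overstates it. Knockout results will probably fall just beyond eighteen months.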